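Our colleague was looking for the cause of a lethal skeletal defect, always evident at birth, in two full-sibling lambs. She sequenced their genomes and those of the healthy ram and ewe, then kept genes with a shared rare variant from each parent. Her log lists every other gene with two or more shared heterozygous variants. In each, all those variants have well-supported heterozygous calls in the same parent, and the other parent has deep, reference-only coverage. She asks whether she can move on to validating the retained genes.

A hurried shortlist of this kind can omit the causal gene when a carrier parent is wrongly typed as reference, as happens most readily around repeats. The warning sign is a variant present in both offspring but called in neither parent. Such a gene should stay under consideration until the parents' alignments have been viewed.

Her log shows that this did not happen. Every variant in the excluded genes has an identified source, and within each gene that source is one animal. The other parent is well covered and contributes none of them. The lambs therefore inherited those variants together on one chromosome, and the parent carrying them all is free of a defect that would have been obvious at birth. These exclusions rest on positive evidence, and reopening them would add nothing.

I recommend accepting the filter as run. She should rank the retained pairs by likely effect, confirm the best by Sanger sequencing in all four sheep, and complete the customary separate searches for homozygous variants and deletions.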